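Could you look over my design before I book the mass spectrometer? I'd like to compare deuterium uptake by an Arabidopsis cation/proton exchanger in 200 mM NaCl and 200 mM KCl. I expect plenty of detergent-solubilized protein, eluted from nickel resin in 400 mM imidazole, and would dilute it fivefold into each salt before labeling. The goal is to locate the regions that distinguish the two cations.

Your protein would equilibrate with 80 mM imidazole, and equal amounts do not guarantee equal effects. Detergent-solubilized human serotonin transporter samples containing imidazole exchange more in several regions in potassium, yet scarcely differ in sodium. Your exchanger might also respond unevenly, which neither replicates nor a sodium-only control would rule out.

With ample protein and no data to redo, buffer exchange is cheap. Dialyze one portion into each salt, label in triplicate, and base your cation map on the differences that still exceed replicate error.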